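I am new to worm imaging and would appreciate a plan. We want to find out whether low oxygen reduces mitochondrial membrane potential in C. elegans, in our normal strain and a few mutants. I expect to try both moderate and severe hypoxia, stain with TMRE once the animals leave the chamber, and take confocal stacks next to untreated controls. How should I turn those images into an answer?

Look for bright puncta before interpreting intensity. They appear even in wild type when TMRE is present during severe hypoxia, and nearly all those in muscle overlap mitochondrial protein aggregates. Whether they appear with milder exposure or later staining is not established, so check your own images.

Have someone unaware of the conditions count puncta per field on maximum projections, for every strain and oxygen level. Keep these counts separate from brightness. If puncta are scarce everywhere, analyze as usual.

If any group has many, calculate your group differences twice, with puncta included and excluded, applying one detection rule throughout. You need both because nobody knows whether their dye reflects potential. Including them could conceal a drop, and excluding them could produce a false one. If your conclusion survives, publish both versions.

If it does not, treat hypoxic worms with FCCP and make sure ordinary mitochondrial staining collapses. Puncta that remain give you grounds to try exclusion. Puncta that disappear may be real signal, so then report both versions and say that the change in potential is unresolved.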